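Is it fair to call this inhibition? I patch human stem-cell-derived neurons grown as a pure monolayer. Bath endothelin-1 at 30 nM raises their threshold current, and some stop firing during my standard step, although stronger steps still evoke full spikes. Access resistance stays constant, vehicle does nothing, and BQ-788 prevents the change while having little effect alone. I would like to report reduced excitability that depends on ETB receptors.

Rejecting these recordings because the dose is nanomolar would throw away a usable result. That objection belongs to acute brain slices, where endothelin-1 at around 1 nM or higher can squeeze the remaining vessels, disturb the recording and mimic inhibition. In that setting, even protection by an antagonist is ambiguous, since the drug also acts on vascular receptors.

Your preparation is a pure neuronal monolayer. It has no vasculature, so you have no vascular reason to repeat the work at 200 pM, and your controls carry their ordinary meaning. Steady access and full spikes at stronger currents argue against a failing recording. Vehicle accounts for rundown, and the blocker-only condition shows that protection is not simply an opposing excitation.

Analyze it as you normally would. Plot frequency against injected current, compare the change in threshold current across treatments, and replicate across differentiations. Provided BQ-788 was used at a selective concentration, you can report that 30 nM endothelin-1 lowers excitability in these cultures in an ETB-dependent manner.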